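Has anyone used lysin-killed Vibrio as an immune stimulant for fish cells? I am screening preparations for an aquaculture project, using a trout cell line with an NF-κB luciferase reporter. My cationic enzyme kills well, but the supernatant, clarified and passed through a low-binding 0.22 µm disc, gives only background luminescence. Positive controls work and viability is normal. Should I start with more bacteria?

First try leaving out the disc. The stimulant could be tied up in lysin-bound aggregates, which low-binding membranes would still retain by size. This is an extrapolation to Vibrio, so test it by splitting one batch into whole lysate, unfiltered supernatant and filtrate.

Establish sterility by spreading 100 µL of each, with lysin neutralized, on suitable agar. Require no colonies after ample incubation at your strain's growth temperature. Then compare equal doses in medium containing effective antibiotics. If activity disappears with processing, screen your preparations using the less processed material.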